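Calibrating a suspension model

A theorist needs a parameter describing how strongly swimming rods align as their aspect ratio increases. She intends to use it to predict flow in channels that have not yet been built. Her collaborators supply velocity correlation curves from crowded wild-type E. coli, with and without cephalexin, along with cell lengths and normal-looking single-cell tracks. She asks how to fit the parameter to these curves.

The fit must wait, because it could absorb stickiness into the shape parameter. Cephalexin elongation can sharply raise Antigen 43-mediated aggregation while leaving solitary swimming intact. Ask for microscopy or settling tests of both preparations at the greatest density and duration used. If this adhesin produces clumps, remeasure both lengths in Δflu cells, which lack it. First establish that the untreated mutant reproduces its parent's collective motion and chemotaxis, and that elongated mutants swim properly without clumping. Then fit at matched volume fraction and channel height, allowing length to weaken collective motion or leave it unchanged.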